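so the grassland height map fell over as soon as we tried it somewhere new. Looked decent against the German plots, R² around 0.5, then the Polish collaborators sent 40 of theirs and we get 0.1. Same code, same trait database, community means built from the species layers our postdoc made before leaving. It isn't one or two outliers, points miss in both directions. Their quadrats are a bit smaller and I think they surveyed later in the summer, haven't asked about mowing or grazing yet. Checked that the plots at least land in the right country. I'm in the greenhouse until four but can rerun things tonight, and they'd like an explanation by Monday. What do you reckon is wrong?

My best bet is that local management and soils drive height in Poland, and your species layers can't see them. Tonight, recalculate Polish means from their species lists and your database heights, then check:

1. If these match field heights, mapped composition is failing. Request mowing and grazing histories now to add as predictors, and check whether the layers were fitted only to Germany and need refitting.
2. If they don't, suspect cutting, season or missing traits. Match height definitions, weighting and synonyms.
3. Smaller quadrats add noise, so try pooling by site.
4. A narrower height range lowers R², so compare RMSE.

If German plots helped build the layers, retest with spatial blocks, since 0.5 may be optimistic. If it's unresolved Monday, call the map unvalidated for Poland.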